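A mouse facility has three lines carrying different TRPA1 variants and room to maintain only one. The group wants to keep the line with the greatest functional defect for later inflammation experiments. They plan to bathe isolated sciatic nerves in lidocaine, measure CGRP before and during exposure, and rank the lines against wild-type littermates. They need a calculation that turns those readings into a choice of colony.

Evoked release contains a channel-dependent part, C, and a channel-independent part, B. If a variant retains fraction f of C, the baseline-subtracted mutant-to-wild-type ratio is R = (fC + B)/(C + B). Thus R approximates f only when B is negligible.

That holds at 10 mM lidocaine, where losing TRPA1 or TRPV1 removes over 90% of release. At 30 mM, wild-type release declines and B, partly supplied by internal calcium stores, grows, pushing R towards one even for knockouts.

Therefore, stimulate at 10 mM and keep the line with the lowest R, treating near-zero values as ties.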